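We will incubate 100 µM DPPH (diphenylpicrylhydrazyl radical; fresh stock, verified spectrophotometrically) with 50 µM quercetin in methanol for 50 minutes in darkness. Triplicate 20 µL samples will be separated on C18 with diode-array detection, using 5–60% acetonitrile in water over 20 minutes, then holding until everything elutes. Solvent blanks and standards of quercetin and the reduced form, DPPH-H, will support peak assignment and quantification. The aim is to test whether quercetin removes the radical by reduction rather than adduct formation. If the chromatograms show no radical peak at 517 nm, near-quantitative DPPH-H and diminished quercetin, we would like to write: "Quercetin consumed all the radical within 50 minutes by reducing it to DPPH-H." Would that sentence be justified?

The stoichiometry is plausible, since quercetin can donate at least two hydrogen atoms and 50 µM could therefore reduce 100 µM DPPH. The stock is verified and darkness excludes photolysis. Near-quantitative DPPH-H, measured against a standard, would leave little room for stable adducts.

But the detector sees what leaves the column, whereas the sentence describes the vial at 50 minutes. DPPH is hydrophobic and reactive, and this gradient starts at 95% water and probably retains it for twenty minutes or more. Each injection contains at most 2 nmol, exposed throughout to packing, steel and flowing solvent. Traces of reductant could convert that amount to DPPH-H. Surviving radical could then give no peak at 517 nm and be counted as the very product I am looking for.

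Does anything planned exclude that? The stock check shows that radical went into the vial, but not that it can survive the separation. Solvent blanks contain no radical, and the DPPH-H standard shows only that the reduced form is recovered. Diminished quercetin supports some reaction, but cannot establish completion because the number of radicals consumed per quercetin is not fixed. Partial reduction in the vial followed by reduction on the column would give all three observations.

I expect quercetin really does reduce most or all of the radical, but these chromatograms alone would not justify the sentence. I would incubate DPPH without quercetin and inject it identically, to see whether it returns as radical or as DPPH-H. I would also record the visible spectra of both mixtures in a cuvette at 50 minutes. If the radical band disappears only with quercetin, and the control elutes as radical with little DPPH-H, I would use the sentence with "all detectable radical". If the control converts on the column, I would claim only consumption.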